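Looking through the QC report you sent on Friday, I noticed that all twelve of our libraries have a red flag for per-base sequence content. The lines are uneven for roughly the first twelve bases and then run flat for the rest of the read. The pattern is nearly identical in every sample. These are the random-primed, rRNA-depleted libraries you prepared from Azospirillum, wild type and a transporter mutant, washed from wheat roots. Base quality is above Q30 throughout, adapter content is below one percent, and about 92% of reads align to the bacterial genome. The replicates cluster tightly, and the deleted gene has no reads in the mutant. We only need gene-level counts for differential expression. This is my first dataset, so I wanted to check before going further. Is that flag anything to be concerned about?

No, that flag is expected for random-primed RNA-seq libraries, and you can go ahead. Random primers don't bind and extend equally well at every sequence, so the first twelve or so bases have a skewed composition. The QC software expects an even composition and flags it. Because the bias is the same in all twelve libraries, it essentially cancels when you compare each gene between strains.

There is no need to trim those bases. They are generally real transcript sequence, and removing them wouldn't change which fragments were captured. Your quality scores, alignment rate, replicate clustering and lack of reads from the deleted gene all point to a good dataset.

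Next, count reads per gene with a tool such as featureCounts and give the raw counts to DESeq2 or edgeR, leaving out any remaining rRNA genes. Take care with the strandedness setting, since the wrong one can discard most of your reads. If you're unsure, run one sample as both forward and reverse stranded. A stranded library will give far more assigned reads with the correct setting, while an unstranded one will give about the same with each.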